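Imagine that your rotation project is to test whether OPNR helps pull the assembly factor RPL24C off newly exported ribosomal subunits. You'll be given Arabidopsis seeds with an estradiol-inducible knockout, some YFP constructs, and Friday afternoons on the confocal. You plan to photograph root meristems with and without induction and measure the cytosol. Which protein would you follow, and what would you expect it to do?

In a normal meristem, RPL24C-YFP lights up the cytosol about as strongly as the nucleolus, and when you remove OPNR, that cytosolic light goes down. Most of you will have picked that fusion and predicted the opposite. You'd conclude that nothing is stuck. But take callus missing OAP1 or CDC48D, partners in the same complex, and there is extra native RPL24C in the cytosolic 60S fractions.

Why the disagreement? The bright start could be covering up retention. Or the tag, sitting on the tail that the complex is predicted to grip, could disturb recycling. That question is unsettled.

So follow YFP-NOG1-1, which normally sits in the nucleus and does increase in the cytosol after knockout. Induce your five-day-old seedlings on Tuesday with 5 µM β-estradiol. On Friday, check the knockout and image several induced and mock roots identically. Subtract background and ask whether the gain exceeds the scatter among controls. You're now watching a proxy, so when you want evidence about RPL24C itself, send cytosolic 60S fractions for mass spectrometry.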